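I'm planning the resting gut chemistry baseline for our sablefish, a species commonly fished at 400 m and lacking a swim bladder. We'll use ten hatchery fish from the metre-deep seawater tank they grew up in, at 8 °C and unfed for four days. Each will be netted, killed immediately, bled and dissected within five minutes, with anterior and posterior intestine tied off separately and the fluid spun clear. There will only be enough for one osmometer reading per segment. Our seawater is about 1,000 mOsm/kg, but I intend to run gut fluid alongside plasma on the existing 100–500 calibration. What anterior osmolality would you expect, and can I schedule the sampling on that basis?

A marine teleost drinks water at about 1,000 mOsm/kg, but that water changes considerably before reaching the intestine. The oesophagus absorbs much of the salt while passing little water, and further dilution occurs in the stomach and with digestive secretions. Intestinal water absorption then proceeds from fluid fairly close to plasma in osmolality. Magnesium and sulphate become concentrated along the way, but sodium chloride removal and carbonate precipitation keep the total down. The tank's osmolality is therefore a poor guide to the calibration you need.

That picture comes largely from shallow-water fish, so it matters whether sablefish depart from it. Fish living at depth can accumulate extra osmolytes, and animals hauled to the surface may swallow seawater or lose osmotic control during capture. Yours grew up under a metre of water and will be killed straight from the net, so neither pressure nor prolonged capture applies. Lacking a swim bladder does not change how they process swallowed water, and 8 °C is an ordinary temperature for the species. They regulate their body fluids as other teleosts do, with plasma probably around 320 to 370 mOsm/kg.

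Digestion could add solutes, but four days without food should largely remove that contribution, even allowing for slow transit in the cold. Dissection within five minutes leaves little time for postmortem change, the ties prevent mixing between segments, and spinning removes debris and precipitates that could disturb the reading. An occasional high anterior value after recent drinking remains possible, and you could not repeat it. However, a modest overshoot would generally mean a short extrapolation for one fish, which is too small a risk to justify replacing a calibration that brackets the likely values.

I would expect anterior fluid at roughly 350 to 450 mOsm/kg, near or somewhat above plasma, with posterior fluid similar or a little lower. Schedule the sampling on the existing 100–500 calibration.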